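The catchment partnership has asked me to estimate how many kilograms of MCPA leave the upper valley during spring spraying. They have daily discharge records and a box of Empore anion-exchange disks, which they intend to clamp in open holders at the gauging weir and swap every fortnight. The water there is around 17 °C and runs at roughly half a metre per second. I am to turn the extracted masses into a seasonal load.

My load depends on getting usable disks back. Left bare in that current, they can start losing structural integrity after about a week, so by day 14 we may struggle to process them at all. Cleaning up the extract won't rescue that. I would only leave them uncovered for a detection screen of one to four days.

I'll ask for 0.2 µm polyethersulfone covers and calibrate the covered assembly in spiked river water. Fitting M(t) = M∞(1 − exp(−kt)) gives me the half-time, ln(2)/k. The slope of mass against time up to that point, divided by mean water concentration, is the sampling rate Rs.

The fortnightly visits may still have to go. Some herbicides reach half of equilibrium in six days even behind a membrane, and overrunning the linear period would understate the load. I'll schedule swaps within MCPA's half-time, calculate concentration as M/(Rs × t), multiply by each interval's discharged volume and sum. That remains approximate if concentration varies with flow.

The one-week lifetime is thinly documented, so I'll hang spare bare disks at the weir to check it.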